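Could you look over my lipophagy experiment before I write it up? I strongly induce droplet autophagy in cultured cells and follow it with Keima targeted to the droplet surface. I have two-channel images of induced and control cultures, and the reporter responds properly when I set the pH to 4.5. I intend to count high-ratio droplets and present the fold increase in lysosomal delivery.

At present, you can report only an acidified fraction. Lysosomes that take up many droplets may acidify poorly, which would shrink your fold increase by hiding delivery mainly in the induced cultures. Your control shows that Keima responds to acid, but leaves open whether those lysosomes provide it.

The most valuable addition is a pH-independent measure of location. In both conditions, image tagged LAMP1 and a neutral lipid stain, and mark droplets fully surrounded in three dimensions. Segment Keima on its summed channels and apply one ratio threshold, the 99th percentile from neutralized cells.

For each condition, calculate (p − b)/(s − b), where p is the overall positive fraction, s is that among surrounded droplets, and b is that among free ones. Compare these estimates, falling back on enclosure counts if the denominator is small.

Next, find out whether cargo leaves. Increased LAMP1 on unpermeabilized cells, with more triglyceride released into serum-free medium over about six hours, suggests exocytosis. Your figure would then describe current residence.

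These effects are known mostly from artificial tethering and may not apply to you. Consistently high s would show that thresholding suffices.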